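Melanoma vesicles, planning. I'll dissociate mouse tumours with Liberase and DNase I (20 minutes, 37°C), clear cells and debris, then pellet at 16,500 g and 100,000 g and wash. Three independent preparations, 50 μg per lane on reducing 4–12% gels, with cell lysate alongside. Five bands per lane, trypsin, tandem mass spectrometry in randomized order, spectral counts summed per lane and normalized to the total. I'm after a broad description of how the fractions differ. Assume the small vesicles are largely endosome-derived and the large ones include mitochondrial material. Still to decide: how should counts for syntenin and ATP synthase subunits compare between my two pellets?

Peptide identifications don't prove that a protein was intact, and your vesicles do spend 20 minutes with proteases. However, syntenin sits inside the vesicle, and the abundant ATP synthase subunits face the mitochondrial matrix, so membranes largely shield both from Liberase. Summing all five bands also means that a clipped protein still contributes most of its peptides, wherever it runs. To reverse a severalfold difference, digestion would have to remove most of a protein selectively from one pellet, which is unlikely. Fragments would matter much more for claims about intact surface proteins.

Sampling depth is the other consideration. Each band contains roughly 10 μg of protein, which is ample, and a lane might yield a few tens of thousands of identified spectra. On that rough basis, a protein making up 0.1% of the sample would give tens of counts, enough to reveal a severalfold difference. Dynamic exclusion compresses counts for abundant proteins, and co-pelleted serum proteins or ribosomes dilute the normalized values, but these effects should alter the size of the contrast without changing its direction. Some cross-contamination between pellets will likewise narrow it.

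Given your assumptions, expect normalized syntenin counts to be higher in the 100,000 g pellet and ATP synthase counts, especially the alpha and beta subunits, to be higher in the 16,500 g pellet. Severalfold differences are plausible, with each probably still detectable in the other fraction. Syntenin should also be enriched in the small vesicles relative to lysate, whereas ATP synthase should be depleted there. Because you load equal protein, these results describe each pellet's composition and not the total amount released, which suits the broad comparison you want.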